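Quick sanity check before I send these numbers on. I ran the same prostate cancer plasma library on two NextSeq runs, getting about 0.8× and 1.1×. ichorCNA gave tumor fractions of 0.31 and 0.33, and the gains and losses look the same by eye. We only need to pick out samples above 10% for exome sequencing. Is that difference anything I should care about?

No, 0.31 and 0.33 are effectively the same result, and you can send the numbers on. A gap of two percentage points is ordinary variation from read sampling and model fitting. Both runs are well above the roughly 0.1× that ichorCNA was designed for, the profiles agree, and the sample is at three times your cutoff, so it goes forward for exome sequencing either way.

I'd report it as about 0.32, with both runs noted. If you need a single formal value, use the 1.1× run, or merge the BAMs, mark duplicates again because it's the same library, and rerun.

For the rest of the samples, I'd only look harder in these cases:

1. The estimate is close to the cutoff, say 0.08 to 0.12, where a difference this size could change the decision. Check that the plot shows convincing gains and losses.
2. The top solutions have similar likelihoods but quite different ploidies and tumor fractions. Choose the one whose copy number states best fit the segments.
3. The plot is noisy, with a MAD above about 0.15 to 0.2 in the params file. More reads help if coverage was low, but otherwise suspect the library.

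If you still have this library, it can usually go straight into exome capture, provided it was made with enough input DNA to support the depth.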